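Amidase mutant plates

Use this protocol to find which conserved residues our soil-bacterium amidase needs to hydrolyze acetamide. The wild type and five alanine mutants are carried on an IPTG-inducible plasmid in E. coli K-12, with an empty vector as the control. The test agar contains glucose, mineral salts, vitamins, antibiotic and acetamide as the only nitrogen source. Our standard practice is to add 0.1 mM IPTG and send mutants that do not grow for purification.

1. **Induce as usual.** Overexpression disguises a damaged enzyme when growth requires mere traces of its product, as with biotin. Here the amidase must release the nitrogen for all the cell's proteins and nucleic acids, so slight residual activity will not support normal growth.
2. Wash the inocula in nitrogen-free salts and use purified agar, because stray nitrogen produces background growth.
3. Streak the mutants and both controls together on acetamide agar with 0.1 mM IPTG, so that they experience identical conditions.
4. Repeat on agar containing ammonium and the same IPTG. Failure there points to poor viability or an expression burden.
5. Read the plates once the wild type has grown well and the vector shows no more than a haze. Mutants that fail only on acetamide are candidates, while those matching the wild type probably keep their catalytic residues. No uninduced screen is needed to support that reading.
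6. Purify the candidates, check their folding and assay serial dilutions beside the wild type, since an unstable protein also fails on plates.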